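To rank bacterial strains by biofilm production, software adds up the dark patches in images of each culture. Where viruses are bursting cells, strains unable to make biofilm matrix can still gather into large aggregates. These join the total, so a defective strain looks competent. Whenever appearance alone defines a structure, other routes to that appearance inflate the result.

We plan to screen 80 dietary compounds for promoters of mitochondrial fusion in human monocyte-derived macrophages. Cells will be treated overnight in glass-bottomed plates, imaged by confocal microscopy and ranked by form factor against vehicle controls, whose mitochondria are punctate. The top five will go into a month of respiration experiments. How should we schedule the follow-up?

The shortlist rests on appearance, so ask what else could earn a place on it.

| Role | Biofilm assay | Compound screen |
|---|---|---|
| Target | Matrix-bound colony | Fused tubule |
| Evidence | Dark patch | Noncircular object |
| Mimic | Matrix-free aggregate | Budding or touching dots |
| Error | Defect missed | Fission ranked as fusion |

Round objects already have the lowest form factor, so nearly any distortion moves a compound up the list. The month could be spent on compounds that do the opposite of what we want. An area cutoff can remove bacterial aggregates, but a budding dot and a short tubule may cover equal areas.

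**Remember:** with punctate controls, form factor can climb as mitochondria fragment, probably through budding. Put a size measurement ahead of respiration.

- Inspect the hits' raw images for buds and dumbbells.
- Repeat hits and vehicle across several donors, fixing for confocal and electron microscopy together.
- Measure the greatest diameter of 100–150 electron microscope profiles per condition.
- Advance compounds giving longer profiles and continuous tubules, and label those giving smaller profiles "consistent with fragmentation".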